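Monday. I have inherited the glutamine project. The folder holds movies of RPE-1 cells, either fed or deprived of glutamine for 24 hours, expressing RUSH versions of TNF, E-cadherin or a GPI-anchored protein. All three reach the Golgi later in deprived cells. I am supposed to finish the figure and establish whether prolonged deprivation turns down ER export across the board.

What does my clock actually include? It starts when I add biotin, so it covers uptake, unhooking and transport. If deprivation slows either of the first two, all three reporters will be late even with normal export. A fourth would settle nothing. I need cargoes that start their journeys in different ways.

I will keep one RUSH reporter and add a fluorescent secretory cargo fused to self-aggregating mutant FKBP, released with 50 µM of the synthetic ligand SLF. Each trigger goes into the dish's own medium so that I do not refeed anything.

I also need a cargo with no trigger, so I will use ERGIC-53 with a SNAP-tag knocked into its native locus. I will image every few seconds under inclined illumination, align new peripheral puncta at their appearance, and compare initial intensity slopes. It recycles, so this is only a proxy for export.

Every assay gets fed, 2-hour and 24-hour groups. The short deprivation should show whether each can detect slowing. Export might recover by a day while RUSH stays late, but I cannot assume that for these cells.

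For released cargoes, I will record Golgi intensity G every minute until it peaks, using a Golgi marker to catch fragments. I will fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), take ln(2)/k as the half-time, and add a lag if the residuals demand one. I will start with about 20 cells per condition and three independent experiments, reporting each assay's deprived-to-fed ratio and confidence interval.

I can write "general slowing" only if all three assays agree. Fewer exit sites or less COPII would not confirm it, since both can fall while transport recovers. If only RUSH slows, the effect is specific to those cargoes or that assay. I could then raise biotin until the kinetics plateau in each condition, and put one cargo in both systems. Neither check is validated, but a delay that follows the release system would suggest an artefact.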